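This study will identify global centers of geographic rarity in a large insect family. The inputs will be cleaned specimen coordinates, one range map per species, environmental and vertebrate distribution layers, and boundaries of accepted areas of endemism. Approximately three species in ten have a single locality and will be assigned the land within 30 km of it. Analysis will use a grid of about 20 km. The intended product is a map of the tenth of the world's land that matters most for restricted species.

The conventional first choice would be to sum 1/A across the species in each cell, with A denoting range area. With these inputs, we expect that index to be dominated by single-locality species and to yield many small, detached centers, possibly reflecting collection sites. We will therefore use 1/(A + c). At c = 60,000 km², the per-cell advantage of a full 30-km buffer over a 150,000-km² range shrinks from about 53 to about 3.3.

**Calculation.** We will measure every range in km², compute its weight and add that weight to all cells it occupies. The summed surface will be projected to equal area, and the highest-scoring 10% of land will be designated as centers. We will start at c = 60,000 km² and repeat the procedure at 0, 15,000 and 120,000 km².

**Selection of the constant.** The starting value was judged from the appearance of global ant maps and has not been validated against true ranges. We will overlay all four maps with record density and the accepted areas of endemism, then apply these rules.

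1. If the map at zero contains few isolated specks, we will retain 1/A.
2. If the species producing specks are absent from well-surveyed neighboring land, we will use a small constant or none, to avoid concealing narrow endemics.
3. If specks coincide with collection sites in otherwise unsampled land, we will select a constant that fades them while retaining accepted small centers. We will go no higher than needed, because ranges far below c receive almost identical weights and the index drifts toward species richness.

**Remaining sampling effects.** Because damping is only a partial correction, we will fit a spatially cross-validated random forest predicting log rarity from sampling density, climate, elevation, biogeographic realm and vertebrate rarity. We will predict again with sampling density at its maximum everywhere and redraw the top 10%.

**Reporting.** We will present the chosen constant and its map, marking which centers remain under the modeled sampling scenario.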